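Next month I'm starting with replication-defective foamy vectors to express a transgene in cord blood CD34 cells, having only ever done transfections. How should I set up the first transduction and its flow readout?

I'd run a small dose pilot with a fluorescent reporter vector, using one overnight exposure on RetroNectin. Get biosafety approval first, usually for BSL-2.

1. Coat a non-tissue-culture-treated 48-well plate with RetroNectin at 20 to 50 µg/mL overnight at 4°C, block with 2% BSA and rinse.
2. Thaw the cells and prestimulate overnight in serum-free medium, such as StemSpan, with SCF, TPO and FLT3 ligand at 100 ng/mL each. Foamy vectors need cell division to integrate.
3. Plate 50,000 cells per well in 250 µL at MOIs of 0, 3, 10 and 30, in duplicate. MOI 10 means 5 µL of a stock with 100 million transducing units/mL. Skip polybrene, which can be toxic.
4. After 16 to 24 hours, wash and replate with fresh cytokines.
5. Run flow on days 3 and 7, since early signal can include carried-over protein. Gate on scatter, singlets, live cells and CD34, then set the reporter gate on the mock. Bring single-color controls and collect 10,000 live CD34 cells. An untagged transgene needs antibody staining.

Choose the lowest dose giving enough positives with cell counts close to mock. If transduction is poor, reduce the volume or add a second exposure.

Check whether your stock was frozen in DMSO, as foamy stocks often are, and keep the final concentration below about 0.5%.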